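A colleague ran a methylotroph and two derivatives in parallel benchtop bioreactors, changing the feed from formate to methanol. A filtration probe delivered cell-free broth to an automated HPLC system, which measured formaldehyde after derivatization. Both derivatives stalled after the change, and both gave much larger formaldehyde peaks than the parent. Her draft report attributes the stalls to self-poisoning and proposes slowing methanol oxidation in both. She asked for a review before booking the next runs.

Formaldehyde in filtered broth reflects how readily cells release it as well as how much they contain. A stalled strain can shed several times the parental amount yet stay viable with an ordinary internal pool. However precisely the HPLC trace follows the stall, these derivatives could have different problems.

She should repeat the switch with matched lanthanide levels and an OD600 of at least about 0.2, drawing whole broth every two to three hours. Each draw needs a colony count and a promptly spun 5 mL pellet, drained completely. She should bead-beat each pellet in a known buffer volume, cooling between rounds, and assay the cleared lysate with Purpald and periodate at 550 nm against fresh standards. Internal concentration equals lysate concentration × buffer volume ÷ (cells harvested × mean cell volume).

Self-poisoning becomes credible if a derivative exceeds the parent's own transient spike while losing viability, particularly if methanol consumption pauses. If it matches the parent internally, survives, and spills formate too, carbon loss is the better hypothesis. These signatures rest on few mutants and do not prove cause.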